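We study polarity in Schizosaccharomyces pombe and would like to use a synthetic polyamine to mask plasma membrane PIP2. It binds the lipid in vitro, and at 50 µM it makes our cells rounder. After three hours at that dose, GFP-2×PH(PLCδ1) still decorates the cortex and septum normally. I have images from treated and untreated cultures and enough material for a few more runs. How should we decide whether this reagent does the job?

Retest the polyamine in cells whose PIP2 you have partly reduced with a weak lipid-consuming enzyme. The tandem PH domain binds tightly and probably shields the lipid, so a normal cortex can stay bright even when a binder is working.

Put myristoylated PI3K p110α and a kinase-dead copy under a tunable fission yeast promoter, since budding yeast galactose induction will not transfer. Spend most of your effort finding an expression level that gives intermediate cortical labeling. Severe depletion, as expected from CAAX-anchored p110α, would leave little to displace.

Image both strains with and without polyamine, scoring over 100 cells per group in at least three experiments. Take untreated minus treated percent labeled for each strain. Masking predicts a bigger difference with the active kinase. Also check, without the reporter, whether a tolerated dose preferentially slows cells expressing soluble p110α at a level that is harmless alone.

This approach rests on neomycin in budding yeast, so pilot it in your species. Measure total PIP2 before calling the effect masking, because depletion could look the same.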